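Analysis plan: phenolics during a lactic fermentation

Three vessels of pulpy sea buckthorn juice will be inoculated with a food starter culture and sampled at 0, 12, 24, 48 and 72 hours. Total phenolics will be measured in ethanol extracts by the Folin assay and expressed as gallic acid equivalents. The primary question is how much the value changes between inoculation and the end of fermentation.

A result from routinely clarified extracts could miss most of the change. In fermenting sea buckthorn juice, clarifying before the reaction can reduce a rise of about a third to around a tenth. Individual values fall roughly a fifth to a third below those obtained by filtering afterwards, and because the shortfall varies among samples, no single factor can correct it. High-speed centrifugation also reads low.

Each sample will therefore be strained through 400 mesh cloth, and 1 mL will be sonicated with 4 mL of absolute ethanol for 30 min. The uncleared extract will undergo the full Folin reaction. Only then will it be passed through 0.22 μm Nylon 66 and read at 760 nm. Standards and reagent blanks will be filtered identically, and each extract will have a blank without colour reagent.

The report will state this order, since higher readings do not establish better accuracy. Our primary outcome for each vessel will be 100 × (final value − initial value) / initial value, using blank-corrected concentrations from mixtures filtered after the reaction.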